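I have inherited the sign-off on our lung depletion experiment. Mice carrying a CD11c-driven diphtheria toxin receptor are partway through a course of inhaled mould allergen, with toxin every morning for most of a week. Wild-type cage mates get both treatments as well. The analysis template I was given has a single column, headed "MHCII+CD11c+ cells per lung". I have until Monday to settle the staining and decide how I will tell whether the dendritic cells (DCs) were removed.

What will that column actually count? It pools conventional DCs with CD64+ inflammatory DCs. Under repeated dosing in an inflamed lung, the first group can fall while the second climbs past control levels and fills the gap. I could reject a good experiment on a flat total. Narrowing to CD11b+ DCs would not help, since that gate also holds both kinds.

My decision therefore has to rest on XCR1+ cDC1s and Mgl2+ cDC2s.

First, I need XCR1, CD11b, Mgl2, CD64 and CD26 in the stain. I will exclude macrophages on several markers together, because a blanket CD64 exclusion would throw away the DCs that expand.

Next, I will gate cDC1s and separate the CD11b+ cells into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. Only then will I gate Mgl2+ cDC2s. Inflammatory DCs can be Mgl2-dim, so the inflamed cage mates will set my boundaries.

Then each subset gets an absolute number and a proportion, plotted alongside the totals. Its depletion is 1 − (mean count in receptor-bearing mice / mean count in cage mates).

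After that comes the bookkeeping. A parent gate's change equals the sum of the changes in its non-overlapping parts, unclassified cells included. If inflammatory gains cancel conventional losses, I have explained the flat total. I must check this, since the pattern has support from only one strain, model and time point. Rapid precursor recruitment might cause it, but that is untested.

Finally, what would real failure look like? The cDC1s, plasmacytoid DCs and alveolar macrophages would persist, so I will count all three. Surviving interstitial macrophages would not worry me.

If it passes, I will write "altered DC composition with fewer alveolar macrophages". For follow-up, I want T cell IL-17, since toxin itself can raise neutrophils, and draining nodes, since subsiding inflammation can lower lung counts. Claims about individual subsets must wait for more selective strains.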